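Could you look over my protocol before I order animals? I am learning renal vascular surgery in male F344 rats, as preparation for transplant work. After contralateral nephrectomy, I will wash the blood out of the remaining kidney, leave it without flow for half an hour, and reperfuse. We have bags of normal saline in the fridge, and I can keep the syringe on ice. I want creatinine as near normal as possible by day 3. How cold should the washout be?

Most people reach for the coldest saline available, but chilling does not make that fluid safe. Expect similar damage at 4 and 15 °C, potentially deeper and slower to heal than if you left the kidney warm with its blood inside, which it tolerates fairly well for 30 minutes. Use histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C. It injures less than saline and performs best cold, although it is not proven better than no flush. Because laboratories disagree, pilot HTK, saline and clamp-only groups, comparing creatinine and tubular necrosis on days 1, 3 and 5.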